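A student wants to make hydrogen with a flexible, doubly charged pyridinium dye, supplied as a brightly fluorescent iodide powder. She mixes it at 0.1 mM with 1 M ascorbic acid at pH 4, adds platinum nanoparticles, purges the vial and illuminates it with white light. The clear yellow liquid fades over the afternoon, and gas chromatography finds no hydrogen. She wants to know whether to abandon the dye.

Question 1. Does this result show that the dye is a poor photocatalyst?

No. Such dyes work when aggregation restricts their motion, and hers has probably dissolved. High ionic strength does not ensure assembly, because anion identity can matter more. Excess ascorbate probably displaces the iodide that came with the powder.

Question 2. What should she change?

She should titrate sodium iodide into the dye in her actual ascorbate solution until the fluorescence quantum yield rises and levels off, then confirm particles by microscopy. A starting dose is 25 µL of 1 M stock per millilitre of final mixture. This charge-diffuse anion joins the aggregate and still allows platinum to evolve hydrogen. She should use the quickly formed particles, since annealing can cost roughly nine tenths of the activity.

Question 3. How can she check the explanation?

The dose and annealing penalty rest on one dye family, so she needs her own controls. A vial given water instead of salt should stay inactive. After she filters a reacted suspension, activity should remain with the solid.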